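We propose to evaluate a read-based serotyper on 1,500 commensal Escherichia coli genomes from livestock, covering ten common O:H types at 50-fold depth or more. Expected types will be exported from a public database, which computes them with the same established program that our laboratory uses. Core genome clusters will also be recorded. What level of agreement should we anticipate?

This paragraph treats a database's run of a program as equal to your own. Sharing software doesn't guarantee sharing results, and a consistent difference in the benchmark lowers the score of even a good method.

In Salmonella, stored and local calls from one program can diverge by around 5%, mostly over one flagellin, enough to explain the bulk of a second tool's apparent failures. Versions, settings or input might be responsible, but the cause is unknown and the evidence narrow. E. coli types are also inferred from antigen genes, so I suspect that your exported types would understate agreement. I wouldn't carry the number across.

Please measure it before promising a figure. Run the established program locally on every genome, and report agreement for all three pairs of stored, local and new calls. If the concern applies, conflicts should gather in particular alternative types, and the new tool should match local calls better.

For those groups, build trees of fliC or the O-antigen locus with serologically confirmed references, and cluster core allele profiles and gene content separately. Avoid borrowing the type of the nearest core genome reference, as close relatives can differ in antigens. Change an expected type only when local calls, antigen tree and clustering concur, and give the score with and without unresolved groups.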